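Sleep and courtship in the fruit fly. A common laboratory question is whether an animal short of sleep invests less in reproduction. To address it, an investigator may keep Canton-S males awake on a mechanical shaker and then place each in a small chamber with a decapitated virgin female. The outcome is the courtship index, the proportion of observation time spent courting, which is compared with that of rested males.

Shake for 16 hours to obtain a strong deficit. The customary night of shaking, from lights-off (ZT12) to lights-on (ZT0), leaves morning courtship roughly intact and invites a false negative. Twelve hours at ZT16-ZT4 reduce courtship, while 16 hours impair it severely. Use ZT12-ZT4 at about 15 seconds per minute. To control for the amount of shaking, give a second group the same total over ZT20-ZT4 at 30 seconds per minute. About 30 minutes after both finish, assay them alongside undisturbed males for 10 minutes.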